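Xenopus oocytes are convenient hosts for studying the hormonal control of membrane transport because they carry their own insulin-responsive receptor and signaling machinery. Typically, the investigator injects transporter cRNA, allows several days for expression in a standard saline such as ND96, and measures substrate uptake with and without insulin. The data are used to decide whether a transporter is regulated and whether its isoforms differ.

For treatment and uptake, replace the saline's KCl with equimolar NaCl, provided the transporter does not require external K⁺. As little as 2 mM K⁺ can obscure a severalfold insulin response and change which isoform appears most responsive. Retain a standard-saline comparison, and include untreated and water-injected cells in both media. Report background-corrected uptake as a ratio (stimulated/basal) and as an increment (stimulated − basal), since the substitution may alter each isoform's baseline differently. Always specify the medium, because these artificial conditions reveal regulatory capacity without establishing its magnitude in the animal.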